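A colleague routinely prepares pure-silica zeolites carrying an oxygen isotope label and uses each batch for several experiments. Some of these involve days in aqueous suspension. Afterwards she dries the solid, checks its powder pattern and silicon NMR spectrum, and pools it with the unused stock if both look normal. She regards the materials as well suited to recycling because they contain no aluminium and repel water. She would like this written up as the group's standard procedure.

Keep the labelled stock dry, do aqueous work with unlabelled material, and stop pooling recovered powder. Water does not have to fill the pores to remove a label. Small amounts enter and exchange oxygen as Si–O–Si bonds break and re-form, even where silanols are undetectable. Her two checks assess structure and can look normal after substantial isotope loss.

A week of stirring at room temperature can replace roughly a tenth to a half of the framework oxygen, depending on the zeolite. These are loose guides, and they should not be scaled linearly with time because exchange can level off.

Where labelled material must get wet, the procedure should require a trial on a small portion with the same duration, agitation and drying. For 17O, measure the dry solid's mass-normalised, short-flip-angle MAS intensity against a known standard. Then calculate the exchanged fraction f = (x − x0)/(xw − x0), where x0, x and xw are the isotope fractions of the starting solid, recovered solid and excess water. Expect to need 1/(1 − f)² times the scans. Stock that has already been pooled needs its enrichment remeasured.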